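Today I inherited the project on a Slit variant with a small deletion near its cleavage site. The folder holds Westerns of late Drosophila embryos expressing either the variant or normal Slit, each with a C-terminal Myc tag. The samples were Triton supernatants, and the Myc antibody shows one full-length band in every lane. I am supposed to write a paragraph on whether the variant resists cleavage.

My normal control has no fragment either, so the variant's blank lane proves nothing about resistance. I don't know whether this extraction recovers the fragment at all.

Where should it run? Reports conflict, with no known explanation. It can be plain at about 80 kDa without collagenase, or hardly seen until collagenase uncovers it at about 40 kDa. I'll check both in our flies. My most useful addition is an N-terminal blot, since a fragment around 150 kDa would indicate cleavage regardless of Myc.

Degradation is tempting, but first I need to see what we throw away. I'll run the insoluble material after hot SDS extraction, plus the medium left from gently Douncing embryos. I'll give washed cells in 20 µL of PBS 2 µL of type VII collagenase at 10 mg/mL, wait 20 minutes at room temperature, and blot supernatant and lysed pellet. I also need cells without enzyme, and soluble full-length Slit with enzyme. A band unique to digested cells would fit matrix retention without measuring it.

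For now, I'll write that recovery is untested and resistance remains undetermined.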